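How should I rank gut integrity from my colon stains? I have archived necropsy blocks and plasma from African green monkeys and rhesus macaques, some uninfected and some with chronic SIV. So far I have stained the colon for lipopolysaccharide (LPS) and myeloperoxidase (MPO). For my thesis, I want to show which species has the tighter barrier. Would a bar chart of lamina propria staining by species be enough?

Best answer: That chart could point the wrong way. Healthy green monkeys carry more colonic LPS and MPO than healthy rhesus, as much as some chronically infected rhesus, yet their epithelium is intact. Staining reflects uptake, retention and resident cells as well as leakage.

Above all, plot each infected group against uninfected animals of its own species, and judge the change against the spread between animals. Use 100 × positive area / tissue area, averaged over 9–12 fields at 200×. Your infected rhesus are the positive control.

Then stain claudin-3, trace three or four stitched epithelial stretches at 100×, and report 100 × damaged length / total length. Add anti-E. coli on the colon, and run both microbial stains on axillary nodes. Check matching plasma for LPS, soluble CD14 and intestinal fatty acid-binding protein.

Stable staining with unbroken epithelium and nearly clean nodes means containment. A rise with breaks and positive nodes means failure. The green monkey baseline rests on few animals, so confirm it by staining your healthy controls from both species together.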